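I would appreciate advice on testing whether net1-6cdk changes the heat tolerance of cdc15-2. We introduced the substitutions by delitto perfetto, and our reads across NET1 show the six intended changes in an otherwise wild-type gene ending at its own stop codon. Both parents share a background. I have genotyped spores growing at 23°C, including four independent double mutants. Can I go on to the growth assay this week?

An epitope tag on a mutant protein can turn suppression into apparent enhancement, even when the tagged wild type behaves normally. That would call for rebuilding an allele such as net1-6cdk-TEV-9Myc. Your sequence shows only the intended substitutions and the native stop, so go ahead with these spores.

Adjust the cultures to equal density and spot tenfold dilutions of all four doubles alongside wild-type and single-mutant siblings. Incubate replicate plates from 23°C to 37°C. Read consistently better growth than cdc15-2 as suppression, and poorer growth than the singles predict as enhancement.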